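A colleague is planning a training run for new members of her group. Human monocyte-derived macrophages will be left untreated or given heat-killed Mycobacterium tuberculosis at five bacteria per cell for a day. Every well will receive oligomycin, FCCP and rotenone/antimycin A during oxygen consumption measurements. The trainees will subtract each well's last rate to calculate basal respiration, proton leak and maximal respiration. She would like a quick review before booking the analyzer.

The cell type, dose and timing resemble a case in which this subtraction fails. When human macrophages carry a heavy load of live M. tuberculosis, FCCP elevates the subsequent rotenone/antimycin A rate beyond baseline. Basal respiration and proton leak then come out negative, and the background has to be taken from companion wells run without FCCP.

Her bacteria, however, are heat-killed. At this dose, killed bacilli leave the respiration of monocyte-derived macrophages, including its non-mitochondrial part, much like that of untreated cells. Nothing on her plate carries a live infection, so each well's own final rate is a suitable background.

The trainees should subtract that rate from baseline to get basal respiration, from the post-oligomycin rate to get proton leak, and from the FCCP peak to get maximal respiration. They can then average replicate wells and compare the two groups in the normal way.

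The plan is sound as written, and she should book the analyzer and give all wells the full sequence.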